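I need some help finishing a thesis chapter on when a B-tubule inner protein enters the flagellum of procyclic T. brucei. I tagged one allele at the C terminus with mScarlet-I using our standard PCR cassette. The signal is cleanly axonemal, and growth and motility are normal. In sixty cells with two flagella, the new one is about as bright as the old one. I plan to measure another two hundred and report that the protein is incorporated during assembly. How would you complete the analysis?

Two equally bright flagella can come about in two ways. The protein may naturally be laid down as the axoneme grows, or it may normally arrive later and have been brought forward by tagging. A standard C-terminal cassette replaces the 3′ UTR, which often governs expression, and the tag may interfere with contacts that delay entry. These mechanisms are untested and the known examples are few, but old-flagellum enrichment can vanish while localisation remains perfect.

Another two hundred cells cannot distinguish those histories. Neither can motility, since cells tolerate losing most individual microtubule inner proteins without slowing. Spend the time on a second line.

1. Put mScarlet-I on the N terminus, preserving the native 3′ UTR. Record that this usually replaces the 5′ UTR. Avoid original mScarlet, whose slow maturation can mimic late arrival.
2. Image both lines identically. Choose biflagellate cells, such as those with two kinetoplasts and a single nucleus, and assign the posterior flagellum as new.
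3. Calculate R = (new intensity / new length) / (old intensity / old length) for each cell, after background subtraction. Draw no conclusions from cells with very weak signal overall.
4. Plot R against new flagellum length for each line. If both remain around one, you have support for incorporation during assembly. If only the N-terminal line lies clearly below one, suspect that your first construct concealed late addition.
5. Settle a conflict with antibody staining of wild-type cells, or electron microscopy if the protein forms a recognisable structure. Verify any enrichment in the new flagellum too. A C-terminal fusion that keeps the native 3′ UTR can help explain a conflict, since restored asymmetry would point to regulation.

If the thesis is due first, write: "The C-terminal fusion entered growing axonemes and reached a similar density in both flagella. The untagged protein may nevertheless be added later, because tagging can change timing."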